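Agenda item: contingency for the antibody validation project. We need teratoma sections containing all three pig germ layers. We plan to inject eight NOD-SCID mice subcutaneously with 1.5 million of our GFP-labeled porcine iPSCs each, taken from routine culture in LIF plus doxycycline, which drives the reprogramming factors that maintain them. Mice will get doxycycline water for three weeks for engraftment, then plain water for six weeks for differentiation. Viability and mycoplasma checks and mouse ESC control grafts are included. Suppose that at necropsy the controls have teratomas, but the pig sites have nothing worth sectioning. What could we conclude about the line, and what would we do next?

The mouse ESC grafts would show that the hosts and injection technique can support a teratoma, and your culture checks make dead or mycoplasma-infected cells unlikely. But mouse ESCs don't need doxycycline, and your pig cells do. The controls therefore pass untouched through two transitions that could eliminate the pig grafts.

The first comes at injection, when the cells exchange LIF and a steady drug concentration for whatever drinking water delivers to a poorly vascularized pocket. They might die there within days. The second comes at week three. If their endogenous pluripotency network cannot sustain them, withdrawal could make a still tiny graft stop dividing, differentiate into a speck, or regress. Six weeks later, either history would look just like a line incapable of making three germ layers. You could conclude only that it produced no teratoma under this schedule.

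A large mass would be easier to interpret. Host reaction or undifferentiated growth could imitate success at necropsy, but GFP and histology would expose both. It is the empty site that leaves you stuck, because poor engraftment and loss after withdrawal need different remedies, and simply repeating with more cells could cost another nine weeks without separating them.

You can separate them within the eight mice. I would take two at week three and examine the sites for viable GFP-positive tissue, then keep three on doxycycline while three switch to plain water as planned. If the early sites are empty and nothing grows on continued treatment, work on engraftment, repeating with more cells in Matrigel under the kidney capsule. If cells are present early and grow only on continued treatment, withdrawal is the likely obstacle. In that case, let the maintained grafts reach a useful size within your tumor limits, then withdraw and harvest before they regress, since continued factor expression may suppress differentiation.

Put that split into the protocol before injecting, so that a failure points to its remedy and may still leave you grafts to section.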